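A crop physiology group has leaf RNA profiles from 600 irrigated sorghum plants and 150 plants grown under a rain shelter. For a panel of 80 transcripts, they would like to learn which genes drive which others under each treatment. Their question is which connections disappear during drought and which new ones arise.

Each plant reflects its network noisily, so an edge's detection frequency f across resampled fits generally rises with plant number. Subtracting frequencies gives a heuristic score whose first term carries the signal. That term therefore needs its full sample size.

Hence, bootstrap both treatments at full size and rank irrigated-only edges by f(irrigated) − f(drought). Equalizing sizes usually sacrifices more signal than it removes bias.

For drought-only edges, use f(drought) − f(subsampled irrigated), repeatedly drawing 150 irrigated plants without replacement. Only the subtracted term shrinks, so ranking by AUROC typically ties or improves.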